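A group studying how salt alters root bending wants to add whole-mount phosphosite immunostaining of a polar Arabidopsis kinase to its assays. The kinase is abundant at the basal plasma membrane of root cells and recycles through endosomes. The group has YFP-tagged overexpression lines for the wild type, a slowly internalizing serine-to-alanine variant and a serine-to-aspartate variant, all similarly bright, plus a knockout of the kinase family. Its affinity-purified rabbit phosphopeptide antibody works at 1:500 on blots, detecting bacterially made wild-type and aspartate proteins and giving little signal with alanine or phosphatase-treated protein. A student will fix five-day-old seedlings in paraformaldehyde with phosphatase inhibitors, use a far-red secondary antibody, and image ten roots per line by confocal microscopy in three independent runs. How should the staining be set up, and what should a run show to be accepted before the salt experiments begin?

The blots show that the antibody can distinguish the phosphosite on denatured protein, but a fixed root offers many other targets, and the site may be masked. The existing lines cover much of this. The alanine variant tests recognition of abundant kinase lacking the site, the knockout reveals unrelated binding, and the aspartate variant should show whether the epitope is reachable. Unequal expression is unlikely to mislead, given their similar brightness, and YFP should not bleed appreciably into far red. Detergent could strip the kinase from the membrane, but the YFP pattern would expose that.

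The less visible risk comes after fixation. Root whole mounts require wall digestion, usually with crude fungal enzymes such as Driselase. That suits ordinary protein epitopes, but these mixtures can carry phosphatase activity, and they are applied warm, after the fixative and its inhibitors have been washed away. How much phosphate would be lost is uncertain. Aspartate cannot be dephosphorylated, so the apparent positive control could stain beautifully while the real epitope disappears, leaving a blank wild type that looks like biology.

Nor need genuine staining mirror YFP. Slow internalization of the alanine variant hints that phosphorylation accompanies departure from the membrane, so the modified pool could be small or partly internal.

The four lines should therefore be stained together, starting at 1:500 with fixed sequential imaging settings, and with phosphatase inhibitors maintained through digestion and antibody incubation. Could a technically sound run still leave untreated wild type blank? If the phosphate is carried only briefly as the kinase leaves the membrane, it could, however well the inhibitors work. Demanding signal from those roots would then discard good runs, so the suspected pool needs to be concentrated before it is judged.

Because the kinase recycles through endosomes, a short brefeldin A treatment before fixation is a reasonable way to trap it internally. Each run should include treated and mock-treated wild type, with alanine and knockout roots handled identically, and membrane and interior should be measured separately. A run is acceptable when aspartate staining tracks its tag, treated wild type gains signal in YFP-positive compartments, and treated negatives do not. That gain would also show that real phosphate survives wall digestion, which aspartate cannot establish. If YFP is trapped but remains unstained, phosphate loss deserves another look. Unstained basal membranes in untreated wild type are no reason for rejection, and three passing runs would justify starting the salt experiments.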